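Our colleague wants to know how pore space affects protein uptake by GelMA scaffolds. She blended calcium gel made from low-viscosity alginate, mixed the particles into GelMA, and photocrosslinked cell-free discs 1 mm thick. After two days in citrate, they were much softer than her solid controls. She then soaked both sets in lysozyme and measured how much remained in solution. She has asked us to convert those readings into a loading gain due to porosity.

That calculation assumes the pores are empty, which she has not shown. Citrate removes calcium crosslinks, but the freed chains must still escape through the GelMA. Even low-viscosity alginate can be about 170 kDa and can remain after two days. Being negatively charged, it could bind lysozyme and inflate the apparent gain. Softness settles nothing, because partly leached gels are also soft.

She should remake the discs with shorter chains. Stir 20 mg/mL sodium alginate, covered, at 80 °C for three days, aiming for about 16 kDa. Dialyze against water with a 3.5 kDa cutoff, freeze-dry, and prepare particles as before. Leach the cured discs in 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours, then rinse.

Results are mixed between labs, so she should confirm clearance with fluorescein-labeled alginate, using unheated alginate as a control. Image the disc centers before and after leaching, and leach longer if signal persists. Then she can repeat the uptake assay, remembering that imaging cannot exclude trace residue.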